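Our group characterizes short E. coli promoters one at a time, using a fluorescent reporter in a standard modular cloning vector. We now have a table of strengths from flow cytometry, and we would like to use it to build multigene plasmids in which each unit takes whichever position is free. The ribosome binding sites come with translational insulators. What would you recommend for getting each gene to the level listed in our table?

The usual approach is to treat each listed strength as a property of the promoter, but it also reflects the scar that lay upstream during measurement. RNA polymerase contacts those four bases, and changing them can move expression more than tenfold. Translational insulators cannot prevent this, and a junction that suits one promoter may impair another.

Keep each promoter's original junction where you can. For the rest, measure a reporter behind every junction you intend to use, allowing for a tenfold change until you have. Promoters that perform adequately need no screen.

For those that don't, avoid untested designed spacers, which give erratic levels themselves. In the worst context, insert 36 random bases between scar and promoter by inverse PCR, with 18 degenerate bases on each of two 5'-phosphorylated primers, then DpnI digestion and blunt ligation. Compare about two 96-well plates of clones with the original construct by geometric mean. Retest and sequence matches, and store each spacer with its promoter as one part. Check the final plasmids too, especially if units face opposite ways, which remains unvalidated.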